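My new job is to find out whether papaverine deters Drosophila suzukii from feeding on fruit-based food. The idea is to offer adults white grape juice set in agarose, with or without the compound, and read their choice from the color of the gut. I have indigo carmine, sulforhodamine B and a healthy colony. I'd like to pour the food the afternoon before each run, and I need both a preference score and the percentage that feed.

Ordinarily I would trade the dyes between foods on half the plates. But in Drosophila assays on sucrose-agarose, papaverine food appears to make indigo carmine less visible as time passes. Whether that carries over to grape juice isn't established.

If it does, and the blue drops out of sight, a fly full of treated food would pass for unfed, while one that ate both foods would pass for a plain-juice feeder. I would overstate deterrence and understate feeding, spoiling both of my numbers. Pooling the two arrangements would only halve the damage. Since my compound is papaverine, I'll keep it out of the blue food.

1. I'll color all the treated juice with sulforhodamine B at 0.5 mg/mL and all the untreated juice with indigo carmine at 0.25 mg/mL.
2. I'll add separate plates with untreated food in both colors, my equivalent of red sucrose against blue sucrose. A fixed pairing mixes dye preference into food preference, and these plates estimate the dye's part.
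3. To examine my own recipe, I'll split one batch of blue food, add my highest papaverine dose to one portion, and photograph droplets of both when fresh and again after overnight storage plus the assay time. Weaker blue with papaverine would mean that this food is affected. Matching droplets would leave loss in the gut untested.
4. I'll start from the sucrose assay's two hours in the dark at 25°C, then freeze the flies and dissect their abdomens.
5. For each plate, I'll subtract red-only flies from blue-only flies and divide by all the colored ones. Colored flies over total flies will give me the share that fed.

Papaverine goes in the red juice on every test plate, and I'll report its score next to the untreated baseline.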